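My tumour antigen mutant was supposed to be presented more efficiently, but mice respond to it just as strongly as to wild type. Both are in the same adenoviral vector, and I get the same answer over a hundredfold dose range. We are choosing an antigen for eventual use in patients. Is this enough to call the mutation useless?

Such curves arise from transducing progressively fewer cells, each of which may still make abundant antigen. That could hide your mutant's advantage at every dose, although the mechanism is unproven.

Before abandoning it, compare both antigens using weaker delivery, such as an intramuscular prime and boost with 1.5 µg mRNA in lipid nanoparticles. Wild type should respond detectably but well below its adenoviral level. Since you targeted presentation, also compare the vectors in donor-matched human dendritic cells. Drop the mutant only if these comparisons also exclude a useful gain.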